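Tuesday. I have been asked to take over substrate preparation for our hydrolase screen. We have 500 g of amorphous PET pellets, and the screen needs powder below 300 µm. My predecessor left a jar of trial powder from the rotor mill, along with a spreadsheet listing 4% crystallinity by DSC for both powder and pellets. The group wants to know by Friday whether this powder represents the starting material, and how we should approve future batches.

I should compare the mobile and rigid amorphous fractions (MAF and RAF) of powder and pellets, using the height of the glass transition step. Grinding can turn readily digested MAF into resistant RAF without adding crystals, so that spreadsheet could hide a poorer substrate. Only MAF contributes to the step.

1. For new batches, I will pre-freeze the pellets in liquid nitrogen and mill them cold, since frictional heat is the likely cause. I must save unground pellets as my reference.

2. I will dry powder and pellets at room temperature, calibrate heat capacity, and scan three 5–10 mg portions of each from 0 to 300 °C at 10 °C/min. Only the first heating counts, because melting erases what the mill did.

3. I will extend the baselines on either side of the glass transition to its midpoint, then divide their gap in W/g by 0.167 K/s to get ΔCp. If relaxation or cold-crystallization peaks intrude, I need the reversing signal from a modulated scan.

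4. I will calculate MAF = ΔCp/(0.405 J/(g·K)). The melting and cold-crystallization enthalpies give crystallinity, Xc = (ΔHm − |ΔHcc|)/(140 J/g), leaving RAF = 1 − Xc − MAF.

5. A batch passes only if all three match the pellets. If MAF is down and RAF is up beyond uncertainty, it fails. I will start with tolerances of three percentage points for Xc and five for the others. These are unvalidated and need refining from my replicates, since an error of 0.02 J/(g·K) already moves MAF five points.

6. I will hydrolyze pre-frozen and deliberately uncooled powders from one sieve cut to see whether product release follows MAF. The evidence for that link is thin, particle size can confound it, and DSC may miss damage confined to surfaces.

I must not present MAF as the maximum possible conversion, because digestion can exceed it.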